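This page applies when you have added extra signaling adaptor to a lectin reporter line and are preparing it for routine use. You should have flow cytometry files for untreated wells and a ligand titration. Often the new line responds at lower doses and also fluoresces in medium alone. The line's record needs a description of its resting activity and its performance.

Most people would label the background spontaneous and subtract it. However, untreated wells contain cellular glycans, which a sensitized lectin is probably detecting.

1. Compare parental, lectin-only, adaptor-only and double-expressing cells. Equally bright parental cells point to another cause.
2. Choose a sugar that binds without clustering the receptor, plus a nonbinder to control for osmolarity. Dectin-2 takes mannose and galactose, respectively, at 25 mM.
3. Maintain cells in each sugar and in normal medium for about 48 hours, because GFP lingers. Mock-stimulate for 16 hours and measure.
4. Confirm that an unrelated pathway still responds, since sugars can alter metabolism.
5. Record competitor-specific dimming as likely self-recognition. Leftover signal may just mean incomplete blocking. Evidence across lectins is thin, so test each one.
6. Assess dose discrimination, which can worsen while brightness and EC50 improve. Maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H is the entropy of the binned data. Sparse bins inflate this capacity, so regress subsample estimates on inverse sample size and compare the lines' intercepts.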